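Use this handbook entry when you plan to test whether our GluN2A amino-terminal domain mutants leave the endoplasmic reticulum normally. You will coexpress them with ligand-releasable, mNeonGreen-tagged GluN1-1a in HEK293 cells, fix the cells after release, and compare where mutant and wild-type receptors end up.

Fixed images show where receptors collect. GluN1/GluN2A reaches the cell surface in about an hour without noticeably collecting in the Golgi, so Golgi overlap fails to register its departure.

1. Image wild type's Golgi and surface signals at 0, 15, 30 and 60 minutes, because labs get differing results.
2. Include GluN1/GluN3A, because its Golgi accumulation shows that your detection works.
3. Stain for mNeonGreen without detergent at 60 minutes, so that only surface receptors are labeled.
4. Judge mutants against wild type by that stain divided by native fluorescence, which corrects for expression.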